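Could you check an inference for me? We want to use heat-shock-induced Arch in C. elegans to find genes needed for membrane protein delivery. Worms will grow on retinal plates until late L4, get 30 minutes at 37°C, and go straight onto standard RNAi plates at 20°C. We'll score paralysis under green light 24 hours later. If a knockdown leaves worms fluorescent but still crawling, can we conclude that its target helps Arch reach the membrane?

Look at the order of events. An ingredient is taken away just as you start making the protein that needs it. An animal may clear a small molecule faster than it builds a protein, and then both can have been plentiful without ever meeting. The protein accumulates, but does nothing.

Your ingredient is retinal, which standard RNAi plates lack. I would expect fluorescent, crawling worms with every clone, including the empty vector. Arch::GFP is about as bright without retinal as with it, so an empty protein would pass for a delivery defect, and you would credit genes with a role that you hadn't tested.

Free retinal appears to run short within about 6 hours of withdrawal, although that is inferred from behaviour. Induced Arch takes about 12 hours to become fully effective, so feeding only before the shock gives essentially no paralysis. Add 500 µM all-trans-retinal to the RNAi bacteria and keep the worms on them, in the dark, until scoring. Run empty-vector worms with continuous retinal and with none, and require the first group to stop before you call any hits. If a plate misses its supplement, feed retinal at 24 hours and retest 3 hours later, which is long enough for existing Arch to load.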